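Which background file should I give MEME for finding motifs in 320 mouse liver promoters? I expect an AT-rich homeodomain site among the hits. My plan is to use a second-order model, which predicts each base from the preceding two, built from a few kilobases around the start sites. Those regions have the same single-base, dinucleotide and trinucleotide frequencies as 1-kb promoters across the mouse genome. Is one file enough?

Yes, one is enough. The choice matters in AT-rich mouse olfactory receptor promoters, where MEME overlooks the real homeodomain motif with a background drawn from surrounding DNA and brings out homeodomain-like motifs with a genome-wide promoter background. For promoters like those, you would search under both and test any extra motif against shuffles and independent evidence.

Your frequencies settle the matter. A second-order model is determined by the frequencies of words up to three bases long, and yours equal the genome-wide ones. The two files would therefore give MEME the same probabilities. Whatever lies behind the olfactory receptor miss, exchanging one set of numbers for an identical set cannot reveal anything, even when the site you expect is AT-rich.

Take the 200 bases upstream of each start site, discard near-duplicate promoters, and build your model from the surrounding kilobases. Then run MEME with that local background and interpret the motifs as you normally would.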